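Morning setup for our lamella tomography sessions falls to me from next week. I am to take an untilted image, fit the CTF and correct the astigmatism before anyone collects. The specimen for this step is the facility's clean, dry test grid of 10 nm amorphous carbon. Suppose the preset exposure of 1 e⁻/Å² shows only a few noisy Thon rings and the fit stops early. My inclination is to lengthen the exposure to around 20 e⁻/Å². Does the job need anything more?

The time to resist adding dose is when an untilted image of a milled cell fits poorly. There, local thickness limits the fit, and going from about 1 to 9 e⁻/Å² raises the confidence score without appreciably extending it.

My beam will be passing through 10 nm of clean carbon. That film produces very little inelastic or multiple scattering and spans a negligible range of defocus. It has no ice to be badly vitrified and no milled surface carrying contamination. Whichever of those things holds back a thick lamella, it is absent from this image.

What I have is the ordinary problem of faint rings buried in counting noise, and a longer exposure is the ordinary way to bring them out on carbon. The test grid holds no biological structure to preserve, and electrons spent on it do not come out of anyone's tilt series.

I will set the exposure to 20 e⁻/Å², fit the rings, correct the astigmatism and hand over the microscope.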